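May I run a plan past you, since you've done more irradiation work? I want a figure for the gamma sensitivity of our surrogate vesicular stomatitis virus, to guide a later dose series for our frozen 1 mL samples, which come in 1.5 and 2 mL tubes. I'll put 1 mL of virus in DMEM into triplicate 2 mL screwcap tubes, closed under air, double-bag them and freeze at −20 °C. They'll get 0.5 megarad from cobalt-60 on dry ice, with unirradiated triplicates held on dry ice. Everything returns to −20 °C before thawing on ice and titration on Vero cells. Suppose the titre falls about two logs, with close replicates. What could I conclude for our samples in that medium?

Picture what a virion goes through. As the DMEM freezes, it meets concentrated salts and shifting pH, and it may suffer some damage at −20 °C and on thawing. Your controls share that history, so those losses should cancel. On dry ice it is immobilised, and radiation damages it through direct hits and radicals formed very close by. It cannot repair itself while awaiting titration, so the Vero cells report the damage it received.

Above it is about 1 mL of air, against roughly 0.5 mL in your smaller tubes. Irradiated air forms ozone, so could tube size change the killing? As a rough estimate, 5 kGy delivered to a milligram or so of air makes a few nanomoles at most. Nearly every virion is buried in ice, beyond its reach, and any ozone remaining at thawing meets micromoles of amino acids and other scavengers in the DMEM. To shift your result by even 0.3 log, the extra ozone would have to kill half the surviving virus throughout the sample, which is very unlikely.

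You could conclude that 0.5 megarad inactivates about 99% of this virus in 1 mL of that medium on dry ice, and expect the same in both tube sizes. That gives a provisional decimal reduction dose of about 0.25 megarad, or 2.5 kGy. It is a sound basis for your dose series, which will show whether the decline stays log-linear, with six logs predicted near 1.5 megarad.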